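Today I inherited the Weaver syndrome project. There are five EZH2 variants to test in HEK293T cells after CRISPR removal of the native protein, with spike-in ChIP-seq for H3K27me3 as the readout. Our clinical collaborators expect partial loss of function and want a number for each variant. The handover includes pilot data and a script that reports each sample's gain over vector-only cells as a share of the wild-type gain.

What would a variant with no activity look like here? It would still enter PRC2, and that makes it different from having no EZH2. Knockout can push EZH1 protein up, while adding back even inactive EZH2 pushes it down. The script's floor may therefore be too high, and I would be telling clinicians that partial losses are more severe than they are.

So my floor must be a catalytically dead rescue. I'll make Y731F, checking it against our transcript, and rerun it beside the other arms at matched, near-endogenous expression. The script becomes 100 × (variant − dead)/(wild type − dead), applied replicate by replicate to normalized signal in fixed regions.

Before trusting a number, I want wild type resembling control-guide cells, comparable EZH1 among rescues, and blots and co-immunoprecipitations showing that each construct is stable and assembled. A variant that cannot assemble may leave EZH1 high, so I'll flag it and judge it beside vector-only cells.

I can't assume a gap in HEK293T, and the mechanism is unproven. Scoring vector-only cells on the new scale will tell me how far apart the floors are.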